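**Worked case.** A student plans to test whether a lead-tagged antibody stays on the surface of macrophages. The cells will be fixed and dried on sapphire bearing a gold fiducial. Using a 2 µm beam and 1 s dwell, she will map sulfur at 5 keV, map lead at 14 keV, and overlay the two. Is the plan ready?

**Solution.** The plan treats successive images as views of an unchanged object. Yet a probe deposits energy, and the second image records whatever the first has left behind.

Here the sulfur scan comes first, and even fixed, dried cells can shrink at 5 keV, possibly because of the dose. Surface antibody would move inward from the recorded edge and be scored as internalised. The gold mark corrects drift of the substrate, but cannot correct deformation of a cell.

She should reverse the order. After photographing each cell, she should record the 14 keV map with full spectra, then the 5 keV map at the shortest dwell that gives a clear outline. Focusing belongs on spare cells. Because laboratories report mixed results, she should check for shrinkage in her own setup by photographing each cell again and comparing its dimensions.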